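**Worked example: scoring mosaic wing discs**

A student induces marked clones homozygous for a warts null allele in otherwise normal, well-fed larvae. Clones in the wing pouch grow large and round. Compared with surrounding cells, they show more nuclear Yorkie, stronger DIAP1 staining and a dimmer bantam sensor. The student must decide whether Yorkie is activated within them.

Begin by asking what was perturbed. When TOR is manipulated, these markers can separate from Yorkie function: excess signaling lowers DIAP1 and bantam without detectable Yorkie loss, and inhibition produces nuclear Yorkie with reduced output. Here the lesion removes Warts, the Hippo pathway kinase that directly restrains Yorkie, so the conventional interpretation applies.

Measure each signal in clones and adjacent tissue, and summarize the ratios by disc. More nuclear Yorkie, more DIAP1 and greater bantam activity, shown by the dimmer sensor, justify concluding that Yorkie is activated.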